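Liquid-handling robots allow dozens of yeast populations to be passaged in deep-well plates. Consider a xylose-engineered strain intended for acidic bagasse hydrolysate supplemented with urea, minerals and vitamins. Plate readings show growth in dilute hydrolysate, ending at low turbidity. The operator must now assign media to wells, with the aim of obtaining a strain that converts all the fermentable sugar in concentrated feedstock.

Supply most wells with 10 g/L yeast extract, reserving a minority for process nutrients. Xylose is consumed after hexoses and acetate, so using the cheap recipe throughout can select tolerant populations that stop before reaching it. Enrichment carries growth into that phase, and some descendants then use xylose without enrichment. Program every dilution to OD600 0.1 or below, because heavy inocula survive without adapting. Finally, compare clones in concentrated hydrolysate with process nutrients, judging leftover xylose and biomass first. Support across feedstocks is limited, so assay xylose under both regimes.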